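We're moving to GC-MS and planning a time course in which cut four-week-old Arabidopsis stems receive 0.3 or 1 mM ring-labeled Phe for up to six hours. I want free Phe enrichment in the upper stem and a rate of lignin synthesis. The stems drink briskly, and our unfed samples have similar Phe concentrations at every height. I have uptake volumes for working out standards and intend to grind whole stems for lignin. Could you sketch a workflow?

Plan around a steep drop in label just above the cut. At your lower dose, expect free labeled Phe beyond the first 2 cm to be around 20–30 times below the basal level. The lignifying base meets the feed first and probably captures it. Neither brisk drinking nor uniform native Phe shows that labeling is even.

1. Treat uptake rate × time × feed concentration as a ceiling. Subtracting unfed consumption and assigning the remainder to free Phe can overstate the upper pool a hundredfold, partly because feeding appears to stimulate lignification.
2. Cut under water, retain the cauline leaves, and feed in Murashige and Skoog medium. Rinse harvested pieces so that surface label isn't counted.
3. Pilot consecutive 2 cm segments at both doses, early and late, measuring labeled and unlabeled Phe. Assay leaves, flowers and siliques separately, since the stem may not predict them.
4. Center upper-stem standards on one-twentieth of the basal labeled value. For six hours at 0.3 mM, start with the equivalent of 0.2–100 nmol/g and adjust using a derivatized pilot extract. Unlabeled standards must reach tens of nmol/g.
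5. Measure flux in the basal 2 cm, pooling about ten segments per replicate. Grinding whole stems would dilute the signal and blend tissues with very different labeling.
6. Fit labeled lignin against time. Cleavage releases only some subunits, so multiply the slope for released labeled monomers by your own ratio of total lignin to released monomers.
7. Follow both pool size and enrichment, which is labeled/(labeled + unlabeled). Enrichment can level off while a pool is still growing.
8. Compare rates and monomer ratios between doses before calling the flux native, because 1 mM may alter both.

Basal capture is an inference, and the gradient's size is poorly known across doses and times. Let your pilot override these starting values.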